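When does an experiment really begin?

Slices of mature brain organoids attach to coated glass when freshly cut, yet can fail on the same coating after floating for a few days. Possibly the cut face heals into a less sticky surface during the wait.

Bacteria sampled soon after dilution from an overnight culture can show more of a transcript under treatment, but no more of its protein. The untreated controls possibly still hold protein made the night before, hiding the rise. In each case, the period before the test seems to reach into the result.

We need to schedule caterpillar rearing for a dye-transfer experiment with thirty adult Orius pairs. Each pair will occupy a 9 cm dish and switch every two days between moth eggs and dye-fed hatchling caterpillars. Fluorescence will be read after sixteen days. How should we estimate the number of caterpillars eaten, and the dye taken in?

Every measured interval here follows a spell under other conditions, and living things do not reset at a change of dish. Like the floating or the overnight growth, the egg days set the starting state. An estimate from hungry, caterpillar-only bugs would run high, and faint fluorescence could be misread as poor dye transfer. Slices can be plated sooner and bacteria grown longer, but our history is built into the design, so we must measure its effect.

Egg-fed Orius largely sits out two-day gaps, probably on reserves, eating about a third as many caterpillars.

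1. Measure intake on caterpillars alone, and provisionally multiply by 0.3 for each caterpillar period.
2. Estimate overall dye intake at 15% of exclusive feeding, assuming prey are eaten equally completely.
3. Pilot several cycles, starting half the pairs on each food and including predator-free dishes.
4. Count survivors at every change, revise the estimate, and rear enough to offer a surplus.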